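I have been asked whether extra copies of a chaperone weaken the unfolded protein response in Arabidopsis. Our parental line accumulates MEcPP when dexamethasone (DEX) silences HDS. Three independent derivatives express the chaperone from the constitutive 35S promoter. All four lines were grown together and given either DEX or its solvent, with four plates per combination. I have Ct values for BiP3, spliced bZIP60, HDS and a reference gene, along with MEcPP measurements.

My first question is whether anything was applied to the overexpressors that the parent did not receive. That matters when a transgene is switched on with β-estradiol, which can itself dampen these MEcPP-triggered markers while leaving silencing and the metabolite unchanged. The evidence for that is narrow, but with such a construct I would check by giving the parent both inducers, even at the cost of my unstressed groups.

Here the promoter is 35S. No plant saw estradiol, and every line had the same treatments. An estradiol control would answer nothing, so the ordinary comparison with the parent stands, baselines included.

I will calculate y = Ct(reference) − Ct(marker) for each plate. Within each line, mean y with DEX minus mean y with solvent gives log2 induction. I will fit a two-way ANOVA with line, DEX and their interaction, and report each derivative's difference in induction from the parent with a confidence interval. If induction is consistently weaker across the independent lines, and HDS silencing and MEcPP are comparable, I will conclude that the chaperone weakens the response.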